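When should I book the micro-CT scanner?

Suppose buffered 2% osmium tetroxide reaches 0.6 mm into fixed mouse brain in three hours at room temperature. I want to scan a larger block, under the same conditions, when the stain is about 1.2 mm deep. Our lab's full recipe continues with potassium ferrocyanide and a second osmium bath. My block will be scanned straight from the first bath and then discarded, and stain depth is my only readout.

The boundary in your scan forms as osmium moves inward, taking a time roughly proportional to depth squared. That gives t₂ ≈ t₁(x₂/x₁)² = 3 × (1.2/0.6)² = 12 hours. Simply doubling the time would leave you short.

A separate ferrocyanide bath needs its own timing when thick brain blocks go on through it, as it removes osmium from the outside in, yet can leave gradients if kept brief. Your block is measured without ever meeting ferrocyanide, so the ordinary estimate applies. Book the scanner for about 12 hours after immersion.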